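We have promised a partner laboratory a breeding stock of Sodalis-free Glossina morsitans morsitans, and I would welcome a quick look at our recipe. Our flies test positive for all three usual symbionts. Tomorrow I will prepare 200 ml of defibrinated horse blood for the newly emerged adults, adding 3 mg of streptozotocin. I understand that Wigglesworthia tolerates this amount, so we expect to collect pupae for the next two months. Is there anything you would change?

Add only 100 µg to that 200 ml, giving 0.5 µg/ml, and use this concentration for all feeds, including during pregnancy. Your recipe gives 15 µg/ml, within the 2.5–20 µg/ml range where Wigglesworthia persists normally but ovaries degenerate and nothing follows the first larva. Steady low dosing lets mothers keep producing and still gives offspring free of Sodalis. Keep the pupae from every cycle and test the resulting flies before selecting breeders. Evidence beyond one colony is lacking, so confirm that second-cycle output per surviving female matches untreated flies before promising a shipping date.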